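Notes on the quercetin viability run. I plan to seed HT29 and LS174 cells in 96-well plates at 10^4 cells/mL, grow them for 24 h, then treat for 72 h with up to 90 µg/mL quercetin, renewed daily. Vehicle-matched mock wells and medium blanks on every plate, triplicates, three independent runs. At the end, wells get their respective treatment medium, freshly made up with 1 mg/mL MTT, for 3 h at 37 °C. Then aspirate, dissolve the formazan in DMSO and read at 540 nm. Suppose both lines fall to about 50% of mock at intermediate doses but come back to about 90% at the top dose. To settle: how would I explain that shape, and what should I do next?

A rebound to 90% would suggest that the highest dose spares the cells. If that conclusion were wrong despite normal controls, the fault would have to lie in something present only in treated wells. The final incubation supplies it: MTT is made up in treatment medium, so it spends three hours at 37 °C with fresh quercetin. Neither the mock wells nor the medium blanks contain that combination.

Quercetin is a reducing polyphenol that converts MTT to formazan without cells. At 90 µg/mL it is about 0.3 mM, against 2.4 mM MTT. In 100 µL that is 30 nmol of quercetin, whereas a few nanomoles of formazan give an absorbance of several tenths, roughly what these sparsely seeded cultures might produce. Partial reaction could therefore supply the missing 40 percentage points or more. Aspiration is no safeguard, because insoluble formazan can settle and remain to dissolve in the DMSO. A falling cellular signal plus a rising chemical signal would give this U shape in both lines.

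Precipitation of quercetin at the top dose is also plausible, but limited solubility should mainly flatten the response, rather than restore growth almost to mock levels. Its own yellow colour contributes little at 540 nm.

The rebound is most likely direct MTT reduction by quercetin, with true top-dose viability probably at or below 50%. The intermediate values may be overestimates too. The next step is to run the full dose series with MTT in cell-free wells, processed identically, and to inspect treated wells for cell loss and crystals. The experiment should then be repeated with the cells gently washed and MTT added in quercetin-free medium, with confirmation by cell counts or sulforhodamine B. No IC50 should be fitted to the original curve.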